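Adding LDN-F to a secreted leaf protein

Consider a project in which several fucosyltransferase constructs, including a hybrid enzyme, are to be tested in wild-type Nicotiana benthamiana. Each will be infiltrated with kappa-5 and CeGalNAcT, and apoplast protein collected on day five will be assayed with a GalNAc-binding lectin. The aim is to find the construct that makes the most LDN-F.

Lost lectin binding is a useful first screen, but it does not measure conversion, because hidden GalNAc and absent GalNAc look alike. The hybrid sialTnFucT9a can erase the signal while producing limited LDN-F and much fucosylated terminal GlcNAc. Start instead with schistosome FucTD or FucTE, which yield mainly LDN-F in this system.

For every new construct, carrier or host, record mass spectra of released glycans before and after combined β-N-acetylglucosaminidase and β-N-acetylhexosaminidase treatment. Accept the construct when LDN-F dominates and no resistant peak remains 203 Da below it.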